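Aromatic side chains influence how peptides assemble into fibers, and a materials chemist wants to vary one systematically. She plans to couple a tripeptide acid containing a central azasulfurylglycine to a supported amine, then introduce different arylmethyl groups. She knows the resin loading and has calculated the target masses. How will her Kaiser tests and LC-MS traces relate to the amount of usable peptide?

Activation opens competing paths: the whole fragment can attach, or it can split and donate only its N-terminal residue. Both consume amine, so Kaiser tests look identical even when splitting dominates. LC-MS distinguishes them.

Substitution at the sulfonyl-bound hydrazide nitrogen permits intact coupling, suggesting, without proving, that its deprotonation causes splitting. Yet later alkylation requires that NH. The substituent must therefore be removable while the N-terminus stays blocked.

Accordingly, install Fmoc on that nitrogen in the Alloc-protected tripeptide ester. Free the acid, couple, cap, confirm the mass, remove Fmoc with piperidine, and alkylate.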